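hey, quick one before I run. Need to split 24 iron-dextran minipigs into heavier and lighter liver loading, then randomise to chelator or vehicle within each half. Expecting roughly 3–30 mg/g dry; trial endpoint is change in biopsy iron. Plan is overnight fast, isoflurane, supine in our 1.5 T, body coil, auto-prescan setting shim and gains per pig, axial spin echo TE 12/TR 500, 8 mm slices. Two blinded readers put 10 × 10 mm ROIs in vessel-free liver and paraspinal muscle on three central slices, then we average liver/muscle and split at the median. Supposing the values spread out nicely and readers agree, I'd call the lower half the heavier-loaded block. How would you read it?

The main thing to check is whether liver signal keeps falling with iron around your median. As rough estimates at 1.5 T, liver T2 would be 15 to 20 ms at your light end, 6 ms in the middle and 3 to 4 ms at the top. A 12 ms spin echo would retain about half, an eighth and a few percent of the signal, respectively. The heaviest pigs may bunch near the noise floor, but they would still land in the correct half. A good spread through the middle would argue against that floor reaching your cut.

Iron also shortens T1, which brightens liver at TR 500, but T2 loss should dominate across this range. Iron dextran collects first in Kupffer cells, and that clustering changes the signal loss per milligram. This would undermine a borrowed human calibration, but matters much less for ranking similarly loaded pigs.

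During fasting and anaesthesia, liver glycogen, perfusion, oxygenation and temperature will shift somewhat. Stored iron will stay put over those hours, and the signal changes should be small beside a tenfold loading range. Breathing adds some blur and ghosting, which your central slices and averaging should tolerate. Per-pig receiver gain cancels in the ratio, the body coil avoids steep surface-coil shading, and the spin echo refocuses modest shim differences. Muscle may take up some iron, but far less than liver away from injection sites.

Finally, a few pigs near the median could swap halves. Because you randomise within each half and measure the endpoint by biopsy, that would cost a little balance without biasing the treatment comparison.

I'd go ahead as planned and call the lower-ratio half the heavier-loaded block. I'm fairly confident in that as a relative grouping, and the remaining risk is mostly minor misclassification near the cut.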